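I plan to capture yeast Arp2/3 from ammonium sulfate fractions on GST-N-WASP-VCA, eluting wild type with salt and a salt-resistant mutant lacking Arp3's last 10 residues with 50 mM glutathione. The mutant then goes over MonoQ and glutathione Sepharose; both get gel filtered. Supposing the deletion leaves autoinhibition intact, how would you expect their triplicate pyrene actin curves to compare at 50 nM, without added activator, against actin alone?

Let's start with what travels with each protein. Salt releases wild type and leaves GST-VCA on the beads, whereas glutathione releases the mutant together with its activator. Since dimeric GST-VCA is potent, even a few nanomolar remaining beside 50 nM complex could make a normal mutant look constitutively active.

Would that much survive? MonoQ may not fully separate a salt-resistant pair, but it does remove the free glutathione, so the following glutathione Sepharose can capture GST-VCA along with any complex still attached. Gel filtration then removes small, free fragments. We would need several percent of the complex to retain activator through all three steps, which is unlikely unless the resin is overloaded or the tag has been extensively clipped. Tight binding should mainly cost us yield. An anti-GST blot against known amounts would check for intact carryover.

We also need the right baseline. Budding yeast Arp2/3 is less tightly inhibited than the mammalian complex, so intact autoinhibition still permits some nucleation. This is usually modest with muscle actin and more pronounced with yeast actin, but it applies equally to both preparations.

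We should therefore expect the mutant and wild-type curves to roughly overlap, with similar lags and maximum slopes. Both will probably run somewhat ahead of actin alone, well short of a VCA-stimulated reaction, and all should reach about the same plateau. Wild type is our reference for intact autoinhibition, so a shared acceleration over actin alone would not indicate a defect.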